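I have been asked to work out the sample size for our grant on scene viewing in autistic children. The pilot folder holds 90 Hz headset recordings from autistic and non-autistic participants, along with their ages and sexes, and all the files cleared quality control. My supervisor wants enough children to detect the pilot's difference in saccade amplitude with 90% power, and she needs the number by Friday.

My number depends on whether that difference belongs to the eyes. Brief dropouts break up long saccades, so a less well tracked group can seem to make smaller ones. Clearing quality control doesn't settle this, even if most files are missing under 1%.

I'll compute each child's percentage of invalid samples during viewing, run a rank-sum test between groups, and plot amplitude against loss to check overlap and extreme recordings. Then, with one mean per child, I'll fit `amplitude ~ group + age + sex` with and without continuous `percent_invalid`. Perhaps autistic children fiddle with the headset more, but any resulting clipping is still measurement error, so the term stays.

She'll get both group estimates and the loss slope with confidence intervals, plus a sample size for each estimate. Halving an effect roughly quadruples the children needed, so this could change the budget. Adjustment can also remove real differences tied to symptom severity. If the effect doesn't survive, I'll write that our pilot cannot separate it from tracking quality and plan around the smallest difference worth detecting.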